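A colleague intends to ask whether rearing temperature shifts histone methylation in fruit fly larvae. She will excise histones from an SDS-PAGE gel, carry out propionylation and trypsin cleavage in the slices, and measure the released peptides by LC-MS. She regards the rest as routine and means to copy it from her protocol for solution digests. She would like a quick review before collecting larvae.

Her standard hour with 1% phenyl isocyanate falls short on histone peptides from gel slices, because an appreciable fraction stays unlabeled. Each affected peptide then appears in two forms, and the one she quantifies is diminished.

The review therefore asks for one amendment, which increases labeling even if it may not finish it. Using a fume hood, she should dilute the reagent freshly to 5% in acetonitrile, dose every 10 µl of buffered larval peptides with 3 µl, and leave the tubes at 37 °C for 90 minutes.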